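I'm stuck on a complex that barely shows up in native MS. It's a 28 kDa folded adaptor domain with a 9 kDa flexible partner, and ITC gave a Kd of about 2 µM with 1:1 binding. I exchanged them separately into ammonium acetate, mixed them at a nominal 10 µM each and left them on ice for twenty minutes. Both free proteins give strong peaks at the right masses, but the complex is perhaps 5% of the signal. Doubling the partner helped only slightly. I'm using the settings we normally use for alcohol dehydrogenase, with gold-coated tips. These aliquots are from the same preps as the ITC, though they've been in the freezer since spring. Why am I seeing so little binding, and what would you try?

My best bet is that the complex is falling apart in the instrument. Your Kd predicts about 64% bound, rising to 85% with doubled partner, and settings for 147 kDa alcohol dehydrogenase can be harsh for a 37 kDa complex. I would work in this order.

1. Soften the conditions. Try a cone of 20 to 40 V, collision energies of 2 to 5 V, minimal in-source trapping, a cool source and the lowest stable spray voltage. Step the energy up on the same tip. If the bound fraction starts higher and falls, you have the cause.
2. Measure concentrations after exchange, since small flexible proteins are easily lost. Use absorbance at 205 or 214 nm against a careful blank if aromatics are scarce, diluting into water because acetate absorbs. Then titrate the partner to 40 µM.
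3. Match the ITC ionic strength and pH, and restore any required cofactor. If binding is electrostatic, try 50 mM ammonium acetate.
4. Check the aliquots. Correct masses argue against proteolysis, but not misfolding, so spin them and repeat the ITC in ammonium acetate, which also tests the buffer.

If ITC still shows binding, the interface may be largely hydrophobic and fragile in vacuum. Try charge reduction with 10 mM imidazole, or crosslinking with a nonbinding control. The free partner may also ionise disproportionately well, so quantify bound against free adaptor.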